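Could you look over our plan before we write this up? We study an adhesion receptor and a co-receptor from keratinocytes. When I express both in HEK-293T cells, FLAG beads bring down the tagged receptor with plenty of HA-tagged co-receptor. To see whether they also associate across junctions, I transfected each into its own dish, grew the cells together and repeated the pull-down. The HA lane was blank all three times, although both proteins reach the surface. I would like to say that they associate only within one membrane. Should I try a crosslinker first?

First add a co-culture in which the receptor cells also express the co-receptor. Your receptor may need co-receptor in its own membrane before it can capture another copy from a neighbour. If so, your design will give a blank lane every time, and a crosslinker cannot replace the absent protein.

1. Check keratinocyte expression of both proteins, counting low levels too. Shared expression or a self-associating co-receptor makes this requirement more plausible. Check your HEK-293T cells for endogenous co-receptor as well.
2. Make a Myc-tagged co-receptor for the receptor cells, and reserve the HA version for their neighbours. Both tags should be cytoplasmic and spare any binding motifs.
3. Transfect these populations, keeping FLAG and HA expression comparable wherever they are used.

| Mix | First population | Second population | Purpose |
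|---|---|---|---|
| 1 | FLAG receptor | HA co-receptor | Original test |
| 2 | FLAG receptor + Myc co-receptor | HA co-receptor | Missing test |
| 3 | Myc co-receptor | HA co-receptor | Bead background |
| 4 | FLAG receptor + Myc co-receptor | Empty vector | Antibody cross-reactivity |

4. After about 24 hours, trypsinize, mix and co-culture for 48 hours.
5. Also grow and lyse the mix 2 populations separately, then pool the lysates to reveal binding after lysis.
6. Precipitate FLAG, and blot inputs and precipitates for all three tags. Only HA reports capture from a neighbour.
7. Divide precipitated HA by recovered FLAG. A positive must exceed mix 4 and the pooled lysates, with mix 3 clean.

Signal in mix 2 alone supports a complex between cells that needs co-receptor on the receptor's side. Signal in mixes 1 and 2 means the added copy is unnecessary. If both are blank, write that association between cells was undetected under these conditions.

Evidence for this requirement is thin, so let mix 2 decide for your pair. Even a positive will not establish direct binding or a role in skin.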